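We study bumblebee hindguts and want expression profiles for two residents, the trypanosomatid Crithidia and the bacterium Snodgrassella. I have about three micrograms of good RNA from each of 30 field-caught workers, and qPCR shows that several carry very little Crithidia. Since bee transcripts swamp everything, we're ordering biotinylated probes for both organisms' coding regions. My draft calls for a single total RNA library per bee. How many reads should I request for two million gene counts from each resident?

You have enough RNA to split, and that will matter most. Capture Snodgrassella from total RNA and Crithidia from a poly(A)-selected aliquot. A shared library might give 90% coding reads for the bacterium yet only 20-30% for the eukaryote, because rRNA can survive capture without being baited. Selection raises that to roughly half, although it loses untailed transcripts.

Design the probes from the annotations you'll count with, check them against bee and target rRNA, and remove rRNA-overlapping genes from your tables.

For each capture, request 2 million / (target-mapped fraction × coding fraction), with headroom for duplicates. Taking half the reads as on target for illustration, that means about 4.5 million for Snodgrassella at 0.9 and 9 million for Crithidia at 0.45. An unselected, low-burden sample at 0.2 × 0.2 would need 50 million.

This penalty isn't seen everywhere, so try your lowest positive bee before committing. Align to all three organisms at once without discarding multimappers, tally the target, coding, multimapping and rRNA proportions, and adjust the order. Afterwards, downsample to verify that extra reads add few new genes.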